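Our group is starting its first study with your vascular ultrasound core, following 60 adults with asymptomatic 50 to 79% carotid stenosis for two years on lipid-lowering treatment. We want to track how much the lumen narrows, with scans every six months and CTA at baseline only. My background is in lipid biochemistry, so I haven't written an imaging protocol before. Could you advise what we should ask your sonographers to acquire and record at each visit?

Ask for direct lumen measurements as well as velocities, which reflect narrowing only indirectly. Each visit should include bilateral longitudinal and transverse images and cine sweeps, recording minimum lumen diameter and area, distal internal carotid (ICA) diameter, total lesion length, plaque thickness and calcific shadowing.

For Doppler, request peak systolic and end-diastolic velocities in the common carotid, tightest stenosis and distal ICA, plus the ICA/common carotid ratio, blood pressure and heart rate. Keep the scanner, preset, angle (60 degrees or less) and ideally sonographer constant. Beyond about 7 mm, longer lesions can give higher velocities at the same lumen area, so lengthening could mimic narrowing. This may not hold everywhere, so check it against your baseline CTA lengths and areas.

Scan close to the baseline CTA to check agreement, including on length, and have images read blind to visit order. Rescan 15 to 20 participants within a fortnight, because two-year change may be smaller than measurement error. If available, add 3D plaque volume, which is usually more sensitive to treatment.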